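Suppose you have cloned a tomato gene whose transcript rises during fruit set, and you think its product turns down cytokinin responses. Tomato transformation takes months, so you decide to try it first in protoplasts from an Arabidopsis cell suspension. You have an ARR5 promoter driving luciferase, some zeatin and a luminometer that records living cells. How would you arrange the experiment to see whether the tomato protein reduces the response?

Give it a large response to reduce. Begin recording about six hours after transfection, and add hormone an hour later. If you wait overnight, basal luciferase climbs and hides most of the induction. Also co-transfect a B-type regulator, say 1 µg ARR2 plasmid per 200,000 cells, because the reporter alone barely rises above its background. Then integrate the light after treatment, subtract mock from zeatin, and compare that difference with and without your tomato protein. This timing comes from a single culture, so try starts between six and eight hours in yours.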